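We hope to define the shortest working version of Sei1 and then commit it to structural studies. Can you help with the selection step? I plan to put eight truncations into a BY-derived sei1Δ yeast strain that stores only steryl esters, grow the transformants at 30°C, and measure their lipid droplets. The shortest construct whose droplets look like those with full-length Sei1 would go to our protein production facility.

Your selection could favour a dead construct, because at 30°C these cells can have sparse, small droplets that change only mildly without seipin. Include an empty-vector control and grow the panel for 24 hours at 37°C as well. Warming yields more droplets and a pronounced deletion defect, with tiny and supersized droplets, though it alters membrane lipids and you must check viability. Score at 37°C unless the empty vector is already clearly abnormal at 30°C. Send the shortest construct that restores the whole size distribution while that control is unmistakably defective.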